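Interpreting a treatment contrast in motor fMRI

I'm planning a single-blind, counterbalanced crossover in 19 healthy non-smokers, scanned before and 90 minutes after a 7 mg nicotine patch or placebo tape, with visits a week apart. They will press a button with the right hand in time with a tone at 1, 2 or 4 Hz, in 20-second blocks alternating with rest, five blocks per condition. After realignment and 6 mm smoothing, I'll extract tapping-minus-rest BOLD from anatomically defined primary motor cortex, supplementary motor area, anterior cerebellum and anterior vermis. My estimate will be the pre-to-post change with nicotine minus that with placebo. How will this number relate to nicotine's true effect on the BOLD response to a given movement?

Let's write down what each subtraction removes. Tapping minus rest removes the signal common to both states, post minus pre removes stable differences between days, and nicotine minus placebo removes shared practice, fatigue and repositioning effects. We are left with whatever changes specifically under nicotine, so we need to ask whether that includes the movement itself.

If nicotine made people tap faster, the extra movement would raise BOLD and would not cancel. Here, though, the tone fixes the count at 20, 40 or 80 presses per block, and healthy adults can generally keep up even at 4 Hz. Nicotine might shift each press slightly relative to the tone, but that barely changes a 20-second block. Even if BOLD scaled proportionally with rate, a spurious 10% effect would need about four extra presses in every 2 Hz block. We would expect a systematic difference of roughly one or less, and the button logs can confirm that. Force is not fixed, but we have little reason to expect a substantial shift for a simple button press.

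Next we can consider the blood vessels, since nicotine can alter baseline flow and vascular responsiveness, and placebo would not cancel that either. However, our target is the BOLD response to a given movement, so a vascular change in that response is part of the true effect. It would become a confound only if we relabelled the result as neural activity.

We should therefore expect the number to be an approximately unbiased estimate of nicotine's effect on the BOLD response to the same paced movement in each region, with no material inflation from tapping speed. It applies to non-smokers 90 minutes into a 7 mg patch, when nicotine levels are probably still rising, and it includes both neural and vascular contributions.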